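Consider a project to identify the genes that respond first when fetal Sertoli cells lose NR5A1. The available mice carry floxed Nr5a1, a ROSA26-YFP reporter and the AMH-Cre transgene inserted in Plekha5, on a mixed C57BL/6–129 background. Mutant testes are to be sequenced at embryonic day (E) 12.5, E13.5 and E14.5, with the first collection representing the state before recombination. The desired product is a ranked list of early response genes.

The ranking depends on its baseline, which may already be recombined. In these mice, YFP marks essentially all Sertoli cells by E12.5, earlier than expected, although their NR5A1 protein disappears only at E13.5. Laboratories differ on this timing, so first immunostain local E12.5 and E14.5 Cre-positive reporter testes with wild-type Nr5a1, and compare the labeled Sertoli fractions. Date protein loss separately by co-staining mutants and Cre-positive controls for NR5A1 and YFP. If E12.5 is labeled and the onset matters, try earlier stages. Define the sequencing baseline only after this check.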